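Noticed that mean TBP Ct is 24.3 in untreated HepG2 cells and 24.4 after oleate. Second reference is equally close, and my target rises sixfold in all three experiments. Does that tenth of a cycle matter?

No, a tenth of a cycle is within ordinary pipetting and instrument variation. It corresponds to about a 7% difference in template, so even if it were real, it would only shift a sixfold result by about 0.4. With a second reference equally steady and the same induction in three experiments, your normalisation looks sound.

Normalise to the average Ct of the two references, which is equivalent to using the geometric mean of their quantities. Run your statistics on the delta Ct values, paired by experiment, and show the three individual fold changes. For the write-up, one sentence saying that both references differed by about 0.1 cycle between conditions is enough.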